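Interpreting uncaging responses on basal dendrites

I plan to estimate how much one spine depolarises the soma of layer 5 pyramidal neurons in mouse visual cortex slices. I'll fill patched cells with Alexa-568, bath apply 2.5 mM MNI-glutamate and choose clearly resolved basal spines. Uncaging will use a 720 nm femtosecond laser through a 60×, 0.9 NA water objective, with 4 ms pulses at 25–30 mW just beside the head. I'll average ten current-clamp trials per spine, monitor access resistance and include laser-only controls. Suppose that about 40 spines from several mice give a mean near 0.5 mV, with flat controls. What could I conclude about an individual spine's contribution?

I first wonder where the glutamate goes. Two-photon excitation here is confined to roughly half a micrometre laterally and two axially. Glutamate can diffuse a couple of micrometres in 4 ms, but dilution and uptake lower its concentration steeply, and AMPA receptors need high concentrations. Neighbours would have to supply much of the response to change my reading, which is unlikely for clearly separated spines. Moving the spot a micrometre or two away should confirm a steep fall.

What else do the ingredients do? MNI-glutamate inhibits GABA-A receptors at this concentration, but a small, directly evoked response recruits essentially no inhibition. Alexa-568 also absorbs the laser light, although flat laser-only controls argue against a light or damage artefact.

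The pulse itself sets the glutamate dose and lasts longer than vesicular release, so I wouldn't assume it equals exactly one vesicle. Still, 0.5 mV is within the range of unitary cortical inputs.

I would conclude that activating one basal spine under these conditions depolarises the soma by about 0.5 mV on average, a small fraction of the roughly 15–20 mV needed to reach threshold. I'd report it as an uncaging-evoked potential from clearly resolved spines, which probably favours larger ones.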